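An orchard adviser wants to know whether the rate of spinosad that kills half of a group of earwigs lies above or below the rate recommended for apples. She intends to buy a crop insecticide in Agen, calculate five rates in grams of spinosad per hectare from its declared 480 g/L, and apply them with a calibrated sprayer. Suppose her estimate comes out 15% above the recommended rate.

**Could her conclusion be reversed?**
Yes. French packs of crop insecticide and fungicide assay between about 75% and 140% of declared strength. A real shortfall flatters the substance, and calibration cannot reveal it.

**What should she measure?**
She should mix the pack and chromatograph three independently diluted portions against certified spinosad, adding a portion spiked with a known amount. If spike recovery or replicate agreement is poor, she repairs the procedure first.

**Which concentration sets her doses?**
She keeps 480 g/L if the assay agrees within its uncertainty. Otherwise, she uses the measured value and reports both.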